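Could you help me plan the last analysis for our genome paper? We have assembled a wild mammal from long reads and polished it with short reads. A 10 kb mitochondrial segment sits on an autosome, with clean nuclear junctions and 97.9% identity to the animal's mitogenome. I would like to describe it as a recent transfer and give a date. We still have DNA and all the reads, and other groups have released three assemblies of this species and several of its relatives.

Spend most of your effort on establishing whether 97.9% is the true identity. Clean junctions vouch only for location. Mitochondrial reads can apparently overwrite the interior during assembly or polishing, so a segment really near 90% could yield a date around five times too young. This cause is unproven and high identities are often genuine, but you can settle your case as follows.

1. Search the other assemblies with both flanks and extract whatever lies between them. Score an absence only when the flanks meet.

2. Align all the inserts to one mitogenome, duplicated end to end, and put their identities side by side. This is the deciding comparison. If the others are also near 98%, proceed. If they are several points lower, suspect yours, particularly when they come from closely related populations.

3. Should they conflict, or should yours be the only copy, make a fresh consensus from raw long reads anchored in the flanks, without short-read polishing. Flank-anchored amplicons also work. If neither succeeds, write that the identity is unverified and the transfer could be far older.

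4. Set bounds using several genomes, to guard against introgression and misassembly. The transfer precedes the split of species that share it and probably follows the split from those with empty sites.

5. Date the confirmed sequence, dropping the control region and keeping alignments above 150 bp. If it is over 80% identical and younger than roughly 10 million years, infer the clade's ancestral mitogenome and compute (1 − f) × T. T is that ancestor's age, and f is the fraction of sites differing between ancestral and modern mtDNA where the insert is modern. This formula cannot rescue overwritten sequence. For an older insert, compute K/(Vmt + Vnuc), with K its Kimura distance from mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Obtain Vmt for the same segment as the mean, across species pairs, of distance over twice the divergence time.

6. Publish a range, checked against your bounds and a mitochondrial tree. Call the transfer recent if independent sequences agree and close relatives have the empty site. If distant relatives share a nearly identical insert, revisit its sequence.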